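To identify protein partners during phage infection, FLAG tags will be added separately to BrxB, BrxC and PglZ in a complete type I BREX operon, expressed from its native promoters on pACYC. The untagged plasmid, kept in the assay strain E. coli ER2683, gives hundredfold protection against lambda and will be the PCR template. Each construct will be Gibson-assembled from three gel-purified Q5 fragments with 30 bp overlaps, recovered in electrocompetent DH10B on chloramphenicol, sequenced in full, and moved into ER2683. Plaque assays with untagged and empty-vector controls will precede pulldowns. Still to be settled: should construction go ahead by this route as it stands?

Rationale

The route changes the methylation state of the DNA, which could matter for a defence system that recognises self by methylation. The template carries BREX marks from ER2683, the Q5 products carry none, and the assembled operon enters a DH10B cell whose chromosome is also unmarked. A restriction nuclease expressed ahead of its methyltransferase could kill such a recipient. BREX need not behave like that, but the comparison raises a broader question: which of these strains is actually known to live with the working operon? ER2683 is, since it maintains the parent plasmid with hundredfold protection. DH10B offers efficient uptake and lacks RecA and methylation-dependent restriction, none of which establishes tolerance. Every construct must end up in ER2683 anyway, so the intermediate host is dispensable.

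Argument alone goes no further than calling DH10B untested. Experimental evidence indicates that it can return only clones with inactivating changes somewhere in the BREX operon, while the assay strain yields correct ones. The observation is limited and has no tested mechanism, but it means that picking more colonies might never produce a usable construct.

The assemblies should therefore go straight into competent ER2683 on chloramphenicol, omitting DH10B. Whole-plasmid sequencing remains necessary, because damage far from the tag could be mistaken for an effect of FLAG. The scheduled plaque assays will then decide which intact tagged versions are fit for partner identification.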